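Within 96 h, the carrier solvent dimethylformamide (DMF) makes adult fragments of at least one clone of the coral *Montipora digitata* eject their mesenterial filaments, which they do only occasionally in plain seawater. Ejection rises with dose and probably begins below the usual solvent limit of 100 µL/L. Yet over those 96 h, mortality, tissue loss, bleaching and photosynthetic efficiency (Fv/Fm) show no detectable effect even at 15 times that limit. A solvent control scored only on those endpoints can therefore look clean while the coral is responding to the solvent.

The ejection could reflect sub-lethal stress, but this is unproven, and it could instead be a harmless feeding or defensive reflex. Whether DMF alters a test chemical's toxicity is also unproven. By default, limit the solvent and record ejection.

1. Dose without solvent where practical. One workable recipe is to stir excess chemical in seawater (12 mg/L benzophenone-3 or 50 mg/L diuron) for at least 48 h at 26.5 ± 1.5 °C. Let it settle for at least 1 h, make dilutions from the central 80%, and renew test solutions at 48 h. Measure fresh and aged water, since concentrations can differ substantially from nominal. This method caps exposure at solubility and is unproven for chemicals more hydrophobic than benzophenone-3 (log Kow 3.6).

2. If you need DMF, keep it low and equal across treatments, and run both solvent and seawater controls. No safe dose is established.

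3. Whenever DMF is used, score ejection as present or absent under a stereomicroscope at 96 h in six fragments per group. Keep the standard endpoints too, because ejection is not a general sign of toxicity. It does not track copper, benzophenone-3 or diuron exposure, even up to lethal doses.

4. To check your planned DMF dose, hold six separately housed fragments in it and six in seawater for 96 h, renewing at 48 h, and score ejection blind. Repeat with more if the groups differ by only one or two fragments. If DMF gives no extra ejection, keep the dose but still score every solvent control, since small groups can miss weak responses. If it gives clearly more, go solvent-free or try about 6 µL/L or less and check again.

Allow for the same response with other clones, species, life stages and solvents, and check over the full exposure if yours exceeds 96 h. Leave DMF out when you can, and otherwise score filament ejection before calling the solvent control clean.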